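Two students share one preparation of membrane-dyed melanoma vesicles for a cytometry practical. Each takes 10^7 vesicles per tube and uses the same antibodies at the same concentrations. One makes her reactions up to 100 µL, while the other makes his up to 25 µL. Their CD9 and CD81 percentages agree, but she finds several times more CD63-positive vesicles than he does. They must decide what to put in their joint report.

**How does a positive percentage come about?**

The cytometer detects each vesicle by its dye and calls it positive if its antibody signal exceeds an isotype gate. Poorly labeled vesicles are counted as negative, so the number reflects staining conditions as well as biology.

**Why might equal concentrations give unequal answers?**

His vesicles were four times more crowded, and each had a quarter as much antibody available. CD63 can read roughly fourfold lower under those conditions, although CD9 and CD81 tolerate them. Which difference is responsible is not known. Simply doubling his antibody may change little, which would wrongly suggest that his labeling was complete.

**What should they do before reporting?**

They should run 25 and 100 µL side by side for each marker, spanning 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles, with dose-matched isotypes. The value to report comes from the most economical condition where neither a bigger volume, a lower input nor a higher dose yields a greater percentage. They should state volume and input alongside it. Her result is the better provisional estimate, but complete labeling at 100 µL has not been demonstrated.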